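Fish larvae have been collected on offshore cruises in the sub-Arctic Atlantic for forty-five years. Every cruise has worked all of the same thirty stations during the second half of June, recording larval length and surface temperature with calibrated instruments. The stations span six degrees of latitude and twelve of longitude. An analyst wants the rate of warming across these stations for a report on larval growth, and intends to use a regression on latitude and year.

Go ahead with the regression, and report its year slope as the average warming rate at the stations.

**1. Why might an offshore record like this call for caution?**

If a survey's tracks move east or west over the decades, later samples may come from water that was always colder or warmer. A latitude term cannot remove that effect, which can be as large as all the warming. For moving routes, one therefore fits the same model to the sampled cells and to the whole regional temperature grid, then compares slopes.

**2. Which detail settles the matter here?**

All thirty stations were visited every year in the same fortnight. The bias is roughly the spatial temperature gradient multiplied by the drift in sampling position. The gradient across twelve degrees of longitude may be steep, but the drift is zero, so their product is zero too.

**3. How is the estimate obtained?**

Fit temperature = intercept + a × centered latitude + b × year + error. Give b in degrees per year for late June, with an interval that allows for correlation among readings from the same cruise.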